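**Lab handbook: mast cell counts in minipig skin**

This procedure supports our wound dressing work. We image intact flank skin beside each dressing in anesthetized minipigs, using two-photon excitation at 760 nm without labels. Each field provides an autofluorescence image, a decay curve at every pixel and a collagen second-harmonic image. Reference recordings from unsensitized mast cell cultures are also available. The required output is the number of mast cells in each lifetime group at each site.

Choose settings for the dimmest group in living tissue. Steps 1, 4 and 5 matter most.

1. **Allow for long-lifetime cells being about three times dimmer.** Culture references suggest they will be brighter, but in living human dermis short-lifetime cells give about 2.5 to 2.7 times more signal. The cause is unknown and the figure comes from one instrument, so it needs remeasuring in pigs.

2. **Search by structure.** Look near superficial capillaries for granular cells roughly 10 µm wide, including faint, round ones in collagen gaps. The human depth of 80–120 µm is only a starting point. Selecting the brightest spots risks filling the sample with short-lifetime cells.

3. **Fit two exponentials.** From amplitudes a and lifetimes τ, calculate τm = (a1τ1 + a2τ2)/(a1 + a2). Try groups above 1,000 ps and below 800 ps, then inspect the distribution, because pig boundaries may differ. Check shape and granularity, since elastin lies near 1,600 ps and dendritic cells and some macrophages overlap with mast cells.

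4. **Calculate exposure from a pilot.** Compare groups at matched depths, because signal falls with depth. Use exposure = pilot time × required photons / pilot photons, entering the dimmer group's binned counts. If those cells supply a third of what your fit needs, triple the time. Keep power fixed and safe. Signal follows power squared, so photons/mW cannot be carried between powers.

5. **Set the threshold for those same cells, then test it.** Rescan several fields for longer with a lower threshold. An increased long-lifetime fraction means the original settings lost cells, so adjust and repeat.

6. **Report counts by lifetime group, with the settings used.** Avoid the labels "resting" and "activated", because these images prove neither degranulation nor cell identity.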